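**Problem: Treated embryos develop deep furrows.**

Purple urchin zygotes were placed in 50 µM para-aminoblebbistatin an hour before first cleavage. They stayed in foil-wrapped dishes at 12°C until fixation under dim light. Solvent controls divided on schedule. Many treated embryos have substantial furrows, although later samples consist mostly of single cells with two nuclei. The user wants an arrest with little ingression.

The usual response is to blame partial inhibition and raise the dose. That reasoning fails when live embryos have been brightly lit, because 5–7 minutes of intense white fiber-optic light can release even a 100 µM block without washout. These dishes, however, stayed wrapped until fixation in dim light. There was no such exposure, so the usual diagnosis stands.

At 50 µM, substantial furrowing followed by failure of most divisions is expected. Increase the concentration as follows.

1. Add stock to calcium-free seawater while vortexing rapidly, bringing the drug to 100 µM.
2. Treat about 60 minutes before cleavage, with the same temperature and handling as before.
3. Match the solvent concentration in the controls and use them to follow timing.
4. Fix one sample about 20–30 minutes after controls divide and another later. Score furrow depth and completed division separately.

Some elongation, flattening or shallow constriction will remain, and two nuclei will eventually appear. These are normal features of a successful block and do not call for more drug.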